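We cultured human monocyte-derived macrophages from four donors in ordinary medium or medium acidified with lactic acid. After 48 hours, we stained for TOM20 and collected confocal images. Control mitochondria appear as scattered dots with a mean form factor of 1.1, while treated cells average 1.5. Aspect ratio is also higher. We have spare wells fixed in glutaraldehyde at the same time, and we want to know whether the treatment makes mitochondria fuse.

Start with what the software measures. It outlines each bright object and calculates F = P²/(4πA) from perimeter P and area A.

1. A circle of radius r has P = 2πr and A = πr², so F = 1, the minimum. Your controls are almost there, so nearly any deformation raises their score.
2. Suppose fusion produces a round-ended rod of width w and length 3w. Then P = (4 + π)w and A = (2 + π/4)w², giving F ≈ 1.5.
3. Suppose instead that fission produces a bud of radius kr touching its parent. Then P = 2πr(1 + k) and A = πr²(1 + k²), so F = (1 + k)²/(1 + k²). For k = 1/4, F is again about 1.5.
4. Confocal resolution of roughly 200–250 nm can hide the neck between parent and bud. Both shapes also raise aspect ratio, so neither index separates them.
5. Scaling an object changes P² and A equally. F therefore contains no information about size, which must be measured independently to establish the direction of change.

Inspect the high-scoring objects for buds, clusters or tubules, then process the spare wells for transmission electron microscopy. Measure maximum Feret diameter, the greatest edge-to-edge distance, for about 100–150 profiles per condition across your donors. Compare whole distributions and donor means, because sections cut mitochondria at arbitrary angles.

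Smaller profiles would be consistent with fragmentation despite the higher score. Longer profiles with continuous tubules would support elongation. Depolarization, mitochondria in autophagic vacuoles, increased autophagic flux and reduced mitochondrial mass would make fragmentation linked to mitophagy more plausible.

The geometry is firm, but evidence that budding explains such increases in cells is limited and indirect. Tracking events or their rates requires live imaging. Until you have sizes, report only that the mitochondria became less circular.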